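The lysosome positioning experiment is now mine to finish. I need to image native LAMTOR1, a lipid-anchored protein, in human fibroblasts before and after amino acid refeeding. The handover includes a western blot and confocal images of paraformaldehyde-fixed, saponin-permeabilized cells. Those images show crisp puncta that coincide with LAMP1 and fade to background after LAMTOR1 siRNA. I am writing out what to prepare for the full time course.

Saponin stays on my list. I would consider denaturing retrieval if the protein showed up on blots but refused to stain, as endogenous APT1 can. These puncta are already visible and depend on LAMTOR1 expression, so there is no hidden signal that I need hot SDS to rescue.

I will fix and permeabilize as before, co-stain for LAMP1, and image every time point with identical settings. Staining methods give mixed results in different hands, so I will repeat the siRNA control on my own first set of coverslips.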